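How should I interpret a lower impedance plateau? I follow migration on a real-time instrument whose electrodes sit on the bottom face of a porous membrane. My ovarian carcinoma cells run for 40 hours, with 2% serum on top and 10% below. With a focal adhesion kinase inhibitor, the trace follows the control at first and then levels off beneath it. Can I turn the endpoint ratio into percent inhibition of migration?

Not yet. Those electrodes sense only attached cells, so any that cross and fall away vanish from the signal. Long runs with serum on top favor this, and an adhesion inhibitor may add to it.

Run matching conditions in removable inserts. Count the underside, the well floor, and viable cells in the lower medium, converting field counts to whole-surface totals before adding all three. If the underside number drops but the sum holds, that suggests weaker anchoring with unchanged crossing. A smaller sum supports reduced crossing, provided survival and proliferation are comparable.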